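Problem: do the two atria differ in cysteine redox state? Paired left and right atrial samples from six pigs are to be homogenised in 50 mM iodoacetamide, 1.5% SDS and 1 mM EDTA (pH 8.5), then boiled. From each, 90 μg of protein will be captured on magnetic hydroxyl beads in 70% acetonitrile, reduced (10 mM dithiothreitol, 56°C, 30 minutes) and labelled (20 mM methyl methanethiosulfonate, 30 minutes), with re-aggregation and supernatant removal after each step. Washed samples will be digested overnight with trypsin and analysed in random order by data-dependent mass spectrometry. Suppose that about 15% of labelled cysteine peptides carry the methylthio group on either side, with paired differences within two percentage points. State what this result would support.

I start with what each label means. Iodoacetamide caps cysteines that are free at homogenisation. Dithiothreitol then opens disulfides and other reducible forms, and methyl methanethiosulfonate marks those with methylthio groups. Methylthio therefore reports reversible oxidation.

Could oxidation during lysis, or incomplete blocking, create a common background that hides a difference? It would have to supply much of the 15%. With 50 mM iodoacetamide present from the outset, alkaline pH, SDS and heat exposing buried thiols, and EDTA restraining metal catalysis, I expect only a small contribution. The figure is also plausible for tissue containing disulfide-rich matrix and plasma proteins.

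Could leftover dithiothreitol consume the second reagent or strip its label, which is itself a disulfide? Without removal, 10 mM dithiothreitol would supply enough thiol to matter. Here the supernatant is discarded first, so even a rough 10% carry-over leaves about a tenfold reagent excess over thiol. Washing follows, and there is no later reduction, so the label should survive digestion.

I would read the result as supporting similar overall reversible cysteine oxidation in the left and right atria of these pigs, to within about two percentage points on this measure. The 15% is a share of detected, labelled peptides, so it is not an exact molar occupancy, and it leaves room for differences at individual sites or in irreversible oxidation.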